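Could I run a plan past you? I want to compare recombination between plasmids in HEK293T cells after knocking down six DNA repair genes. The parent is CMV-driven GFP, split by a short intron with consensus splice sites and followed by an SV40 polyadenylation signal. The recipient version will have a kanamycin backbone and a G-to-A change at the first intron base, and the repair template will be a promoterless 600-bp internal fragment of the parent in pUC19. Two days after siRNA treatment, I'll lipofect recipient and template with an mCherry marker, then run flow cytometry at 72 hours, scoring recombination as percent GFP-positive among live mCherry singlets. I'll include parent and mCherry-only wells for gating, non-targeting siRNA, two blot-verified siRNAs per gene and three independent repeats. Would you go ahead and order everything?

Let's trace every way a cell could turn green. The intended route is that the template restores the first intron base, splicing resumes and GFP is made. Could the template glow alone? It has no promoter and lacks the ends of the coding sequence, so even stray transcription should be harmless. Its 600 bases offer enough homology for some recombination, and growing the plasmids separately prevents exchange in bacteria.

Knockdowns could alter transfection or survival, but gating on live mCherry cells reasonably limits that problem. The siRNAs also get two days to act before the DNA arrives, so depletion should cover much of the recombination window.

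Now we come to the unrepaired recipient, which still carries every codon of GFP. Changing the first intron base severely impairs splicing, but need not abolish it. The rest of the consensus donor can still recruit the spliceosome, and any rare, correctly joined message makes normal, stable GFP. With CMV driving many plasmid copies in HEK293T cells, a small leak could push many cells over the positive gate. If the backbone carries an SV40 origin, replication would amplify this further.

That matters because true recombinants may be, as a rough estimate, a few percent of transfected cells or fewer. A cell with one repaired copy could resemble a cell with hundreds of leaky copies. Knockdowns affecting expression or RNA processing would then appear to affect recombination. Neither the parent nor the mCherry-only wells reveal this background, and the non-targeting wells contain both signals mixed together.

I wouldn't order this recipient yet. I can't predict the size of the leak, but I'm fairly confident the risk warrants two changes. We should replace the splice mutation with a small frameshifting deletion removing the chromophore codons, with template homology on both sides, so fluorescence requires restored sequence. We should also include recipient plus mCherry wells, with empty pUC19 replacing the template, to establish the background.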